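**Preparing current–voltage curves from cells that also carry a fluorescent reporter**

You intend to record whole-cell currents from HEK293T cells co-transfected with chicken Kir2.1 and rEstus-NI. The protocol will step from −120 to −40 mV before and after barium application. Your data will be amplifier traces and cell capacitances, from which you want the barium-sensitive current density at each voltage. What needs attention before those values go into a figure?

**Assessment**

Analyze the currents as usual. Co-expressed rEstus-NI leaves chicken Kir2.1 currents unchanged between −120 and −40 mV in these cells.

This pair causes trouble when fluorescence is used to read voltage. Overexpressed Kir2.1 diminishes the indicator's response and moves its midpoint positive, making a calibration from channel-free cells misleading. Here the amplifier sets the voltage and measures the current, so no optical calibration enters the result.

**Procedure**

1. Apply your normal criteria for seal quality and recording stability. A leak that changes between the two recordings will contaminate their difference.
2. Check series resistance and compensate as you ordinarily would. The remaining voltage error equals current multiplied by uncompensated resistance, so it matters most at the negative steps where inward current is largest.
3. Account for the liquid junction potential of your solutions, and state whether the plotted voltages include that adjustment.
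4. Run identical steps before barium and after its block has settled. Subtract the blocked traces from the initial traces.
5. Measure the difference current over the same time window in every cell. Divide by that cell's capacitance to obtain pA/pF.
6. Plot current density against voltage from −120 to −40 mV, showing the spread between cells and the number of independent transfections.

**If a trace looks wrong**

Work through the ordinary electrical causes. For a large linear current, inspect the seal. For an unexpected reversal potential, check the potassium concentrations and voltage offsets. For amplitudes that drift, look at access resistance and rundown. A weak fluorescence change during the steps is no reason to reject an otherwise sound current recording.

**Action**

Keep the existing plasmids. This measurement calls for no sensor mutation, replacement channel or additional reporter-free control. Report the barium-sensitive current densities over the planned range without any correction for rEstus-NI.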